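At 500 µM, arsenite makes drug-treated prostate cancer cells gather RNA and protein into granules whether or not their androgen receptor has been knocked down. At 20 µM, the knockdown cells lag. Heavy stress probably overrides the receptor's contribution. More generally, a system pushed hard enough can respond fully with a weakened part.

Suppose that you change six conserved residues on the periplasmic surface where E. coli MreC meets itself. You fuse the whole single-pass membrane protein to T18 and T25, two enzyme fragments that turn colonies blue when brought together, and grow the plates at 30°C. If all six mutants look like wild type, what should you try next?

Before designing harsher mutations, ask what is pushing this assay. Confinement in a membrane may raise the fusions' local concentration enough to saturate the reporter, as excess arsenite seems to saturate granule formation. Neighbouring proteins might also hold them together. The explanation is unsettled, but full-length MreC can conceal real defects, so you might abandon the correct interface.

The cell biologist can simply lower a dose. Here the remedy is to move the protein. Keep the same six mutations, delete the cytoplasmic tail and membrane anchor, and express residues 33–367 in the cytoplasm, adding no signal peptide. Tag the N-terminus and mutate both partners. Check that the wild-type domain gives strong colour against empty vectors, then compare overnight spots on 40 µg/mL X-gal and 100 µM IPTG. Where colour disappears, use an immunoblot to make sure that the protein hasn't disappeared too.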